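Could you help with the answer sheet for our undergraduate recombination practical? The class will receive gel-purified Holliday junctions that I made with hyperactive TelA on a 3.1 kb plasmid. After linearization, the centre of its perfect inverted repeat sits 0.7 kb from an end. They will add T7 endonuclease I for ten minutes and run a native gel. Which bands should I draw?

Draw a strong 2.4 kb band and a weaker 0.7 kb band. Even short digests split these junctions mostly into separate arms, as if all four strands were severed. Show the textbook two-arm products, 3.1, 1.4 and 4.8 kb, only as possible faint extras. Redesigning the centre to be asymmetric won't reliably bring them back, since the same construct can go either way. The evidence is qualitative and from one lab, so rehearse first, confirming that neither undigested junction nor digested, unreacted linear plasmid gives those arms.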